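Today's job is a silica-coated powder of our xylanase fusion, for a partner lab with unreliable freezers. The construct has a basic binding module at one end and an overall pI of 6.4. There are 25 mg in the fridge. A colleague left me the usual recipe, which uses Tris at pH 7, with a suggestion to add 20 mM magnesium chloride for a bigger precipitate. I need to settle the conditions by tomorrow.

A bigger precipitate is no use unless my xylanase is in it, and magnesium can leave most of the protein in the liquid. Plain Tris is doubtful too. At this pI, particles may stay small enough to run straight through a 0.7 μm filter, basic module or not.

I will exchange some protein into 50 mM glycine alone at pH 7.4, where capture can approach completion. There is little buffering at that pH, so the meter stays beside me. Since this choice rests on limited evidence, I will also try Tris and Tris with 20 mM calcium chloride, my reserve option.

Each tube gets 1 mL of 1 mg/mL fusion and prehydrolysed tetraethyl orthosilicate at 1:50, and each has a matching blank without protein. An hour later I will pellet at 14,500 × g, rinse with water and measure protein in both liquids. Input minus those losses, divided by input, gives the captured fraction. This costs just 3 mg, and the remainder goes into whichever buffer scores highest.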